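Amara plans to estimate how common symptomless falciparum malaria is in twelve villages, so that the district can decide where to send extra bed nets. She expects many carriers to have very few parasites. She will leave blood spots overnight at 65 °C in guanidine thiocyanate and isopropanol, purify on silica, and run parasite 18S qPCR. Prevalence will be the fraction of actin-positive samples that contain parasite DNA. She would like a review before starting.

This plan could send nets to the wrong villages. Overnight lysis can erase a weak parasite signal while strengthening actin, so missed carriers would count as valid negatives and lower the prevalence. The loss is unexplained and is known from laboratory spots of one strain, but she should guard against it in field samples. Amara should lyse for one hour at 65 °C in 3 M guanidine thiocyanate with 16.7% isopropanol and purify immediately. She should extract a low-density positive spot and a blank with each batch, and calculate prevalence only from batches where both behave correctly.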